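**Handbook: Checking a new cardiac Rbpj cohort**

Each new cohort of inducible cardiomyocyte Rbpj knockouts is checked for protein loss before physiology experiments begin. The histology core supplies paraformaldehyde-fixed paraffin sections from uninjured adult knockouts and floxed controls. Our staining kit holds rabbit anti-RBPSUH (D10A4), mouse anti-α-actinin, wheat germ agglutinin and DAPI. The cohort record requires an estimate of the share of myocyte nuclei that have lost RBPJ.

An unstained nucleus indicates protein loss only if the antibody would otherwise have stained it. In resting heart, that condition can fail with clone T6709, whose signal follows Notch activation and is nearly absent even from normal tissue. Our kit contains D10A4, which recognizes total RBPJ (RBPSUH is another name for the protein). The ordinary stain and count is therefore appropriate.

1. Process knockouts and controls in one batch, so that differences in handling do not resemble differences in genotype.
2. Dewax the sections and perform heat retrieval at pH 9 to expose epitopes masked by fixation.
3. Block with 5% BSA to reduce nonspecific binding.
4. Incubate overnight at 4°C with D10A4 at 1:300 and anti-α-actinin. Their different hosts allow separate detection. If you amplify, titrate D10A4 toward 1:2,000 to limit background.
5. Apply secondaries for one hour at room temperature, and add wheat germ agglutinin and DAPI. Cell outlines help prevent interstitial nuclei from being scored as myocyte nuclei.
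6. Select the condition that gives the clearest separation between control and knockout myocyte nuclei, and keep it for the whole cohort so that counts are comparable.
7. Inspect the slides before scoring. Controls should have distinct nuclear staining with faint cytoplasmic signal. Non-myocytes in knockouts should stay positive, which shows that the stain worked on that section.
8. Record loss as 1 − (knockout positive fraction ÷ control positive fraction), using myocyte nuclei only. Dividing by the control allows for nuclei that the stain ordinarily misses.

Reports on these antibodies differ among laboratories, and the supporting evidence is mainly qualitative and chromogenic. Verify the pattern in step 7 with your own detection system, and then enter the estimate as usual.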